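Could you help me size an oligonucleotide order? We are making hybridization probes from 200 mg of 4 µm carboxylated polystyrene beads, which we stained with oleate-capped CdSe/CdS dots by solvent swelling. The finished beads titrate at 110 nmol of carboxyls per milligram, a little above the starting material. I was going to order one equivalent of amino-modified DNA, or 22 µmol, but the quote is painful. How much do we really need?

Hold the order until you know how much the stained beads can couple. Oleate-capped dots accumulate at the bead surface, where they probably bind and block carboxyls. Their ligands appear to add groups that protons reach but larger molecules cannot, so your higher titration is no reassurance. Data from unstained beads would also mislead you. After swelling, provisionally expect about a third of the unstained coupling capacity, which is itself below the titrated total. That fraction rests on limited evidence, so replace it with a measurement.

1. Set up replicate 5 mg portions of stained, unstained and solvent-only swollen beads, with no-EDC controls to reveal adsorption.
2. Activate for an hour with excess EDC/sulfo-NHS in MES at pH 5.
3. Move the beads into phosphate at pH 8 and react overnight with N-APPA, an amine carrying a pyridyl disulfide. Include a higher dose to confirm saturation.
4. Wash out free reporter, then cleave with 4 mM TCEP for 45 minutes.
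5. Pellet, wash twice and pool the supernatants. Read the released 2-thiopyridone at 343 nm, free of the beads' scattering and absorbance.
6. Calculate nmol/mg as 10⁶AV/(8,000lm), where A is blank-corrected absorbance, V is pooled volume in mL, l is path length in cm and m is bead mass in mg.
7. Multiply the stained beads' result by 200 mg. This is a ceiling on attached DNA, which is much bulkier than the reporter.
8. Buy a small amount of oligonucleotide and couple a range of inputs to small portions of stained beads. Hybridize a labeled complement, and choose the lowest input that gives the specific signal you need.

Your order is that input per milligram multiplied by 200, plus an allowance for handling losses.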